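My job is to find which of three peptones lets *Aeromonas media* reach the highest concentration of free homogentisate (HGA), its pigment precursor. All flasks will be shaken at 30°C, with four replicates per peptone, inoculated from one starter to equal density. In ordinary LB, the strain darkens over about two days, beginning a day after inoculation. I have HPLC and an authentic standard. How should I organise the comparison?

Most people would fret about uneven inocula, but a common starter and matched densities take care of that.

The harder matter is that I am ranking something that is removed while it is being made. When removal continues, a delayed measurement shows what survived, and the best performer can look the worst. Pooled stem cell screens suffer from this. The most potent differentiation factors slow their cells' growth and increase death, so a late harvest loses the very hits being sought.

My disappearing hit is free HGA, probably consumed by oxidation while its products continue to polymerize. A peptone that gives a big, early burst could read lower than a feeble, slow one. If I waited for handsome brown flasks, I might choose the wrong peptone or find nothing in any of them.

So I will tie sampling to each culture's first visible browning. In LB, that is when HGA is highest, and only a little is present 12 h earlier or later. The evidence is mostly from one strain and doesn't cover my peptones. I will find each onset in a pilot, then sample every 6 h across it, adding 100 µL of glacial acetic acid per mL of cleared supernatant before freezing. I will rank the highest concentrations observed.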